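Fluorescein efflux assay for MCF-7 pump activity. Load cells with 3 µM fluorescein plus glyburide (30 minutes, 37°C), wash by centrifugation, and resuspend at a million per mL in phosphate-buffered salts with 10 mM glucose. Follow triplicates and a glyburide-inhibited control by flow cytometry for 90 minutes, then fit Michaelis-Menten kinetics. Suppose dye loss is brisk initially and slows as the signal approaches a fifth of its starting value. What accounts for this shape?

I begin with what the cytometer measures, which is the green fluorescence remaining in each cell. Exported dye is diluted several hundredfold at this cell density and contributes little. As the cells empty, both a pump below saturation and a passive leak remove less dye per minute, so slowing is expected without anything going wrong.

Could the cells instead be running out of ATP or glutathione? They have 10 mM glucose, and a million cells per mL should consume only a small part of that in 90 minutes. Exporting micromolar dye is a trivial demand on millimolar pools, and ATP would have to fall severalfold to limit the pump. Glutathione is also unlikely to fall far enough in this time. I don't think either explains the bend.

Could the last fifth be background? Autofluorescence and trapped dye both provide a floor, and free fluorescein loads much less efficiently than its diacetate, so this may contribute. An unloaded sample would show how much to subtract. Still, I don't need a floor to explain slowing: a simple exponential is already falling at a fifth of its initial rate when a fifth of the signal remains. Only a true plateau would point to one.

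I also ask what I would see with no pump. Passive leakage would give a similar curve, so the evidence for transport has to come from slower loss in the glyburide control, with the inhibitor present throughout.

My answer is that the shape mainly reflects falling intracellular fluorescein, with efflux slowing as its substrate is depleted. That is compatible with Michaelis-Menten kinetics below saturation. I would subtract autofluorescence and take the glyburide-sensitive rate as pump activity. If the corrected trace is straight on a semilog plot, I would report a first-order constant corresponding to Vmax/Km, since separating the two requires loading high enough to approach saturation.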